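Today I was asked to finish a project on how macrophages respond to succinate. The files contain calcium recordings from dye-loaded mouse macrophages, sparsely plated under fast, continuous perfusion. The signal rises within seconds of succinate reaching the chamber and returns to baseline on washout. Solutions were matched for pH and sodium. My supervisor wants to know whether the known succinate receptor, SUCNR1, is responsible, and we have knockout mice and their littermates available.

Before choosing a receptor experiment, I should consider whether succinate is really what the cells are sensing. That becomes doubtful when a metabolite sits in culture for days and the phenotype emerges slowly. Kynurenine, for instance, can raise macrophage CD206 after being converted to quinolinate. For an effect like that, I would first disable the converting enzyme and see whether the product bypassed it.

These responses take seconds, however, and the bath is constantly replaced. A released product has no opportunity to build up in the medium, and the timing is what I expect from a ligand reaching a surface receptor. I have no reason to add metabolic inhibitors or isotope tracing. I will test SUCNR1 directly.

First, I will prepare knockout and wild-type littermate macrophages side by side, keeping plating density, dye loading and flow rate the same.

Next, I will record a baseline and switch between two reservoirs of plain buffer, since a change in flow can itself disturb calcium. I will then apply a range of succinate concentrations, using fresh coverslips to avoid desensitization.

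Every recording will end with ATP, which raises calcium through different receptors. That will tell me whether a silent cell was healthy and properly loaded.

For each cell, I will subtract background and calculate the peak change as (F − F0)/F0, where F is peak fluorescence and F0 is baseline fluorescence. I will average within each mouse and compare genotypes with mice as the replicates.

Finally, if the knockout loses its succinate response but keeps its ATP response, I will restore SUCNR1 expression and check that the signal returns. That would justify telling my supervisor that this calcium response runs through SUCNR1.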